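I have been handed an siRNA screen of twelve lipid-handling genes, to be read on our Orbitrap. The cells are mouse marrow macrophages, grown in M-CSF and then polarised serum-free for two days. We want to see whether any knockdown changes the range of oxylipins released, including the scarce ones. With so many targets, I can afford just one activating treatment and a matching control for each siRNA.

I cannot see a knockdown lower a product that is already undetectable in control cells, so the trigger matters most. My reflex would be 2.5 µM A23187 for 15 minutes, but ionophore's success in human and peritoneal macrophages does not reliably carry over to mouse marrow cultures. Changing the detector will not fix weak synthesis.

I will obtain one lot of sterile-filtered *Staphylococcus aureus*-conditioned medium, which should drive COX and 5-, 12- and 15-LOX output much harder. Each well gets 15 µL in 1.5 mL PBS with 1 mM calcium chloride, making 1%, for 3 hours at 37 °C. Controls get equally diluted uninoculated broth. I will quench supernatants in 3 mL ice-cold methanol containing deuterated standards, leave them over 2 hours at −20 °C, then spin, acidify and extract on C18.

Not every lab sees this advantage, so I will try non-targeting wells first. I need protein-normalised stimulated-to-vehicle ratios for each class, a stimulus blank without cells, and a viability reading. If the response or survival disappoints, I will adjust concentration and time.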